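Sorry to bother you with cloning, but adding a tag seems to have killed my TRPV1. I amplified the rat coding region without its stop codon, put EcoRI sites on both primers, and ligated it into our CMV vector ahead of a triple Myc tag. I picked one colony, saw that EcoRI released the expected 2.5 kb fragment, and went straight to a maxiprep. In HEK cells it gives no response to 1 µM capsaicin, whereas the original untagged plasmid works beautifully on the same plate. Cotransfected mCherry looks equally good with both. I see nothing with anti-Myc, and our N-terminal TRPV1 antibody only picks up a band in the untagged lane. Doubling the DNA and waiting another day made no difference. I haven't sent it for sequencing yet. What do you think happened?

Your insert is most likely in backwards. With EcoRI at both ends, it can ligate either way, and both orientations release the same 2.5 kb fragment. A reversed insert makes no TRPV1, which explains why both antibodies and capsaicin give nothing.

You can check today by digesting with an enzyme that cuts well off-center in the insert and another that cuts once in the vector, then comparing the bands with maps of both orientations. Send the maxiprep for whole-plasmid sequencing too, and hold off on more transfections.

If it's reversed, screen eight to twelve more colonies by that digest, or by PCR with a CMV forward primer and an insert reverse primer. About half of those with inserts should be right. If the plate is gone, cut and religate into dephosphorylated vector, or reclone with two different enzymes.

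If the orientation is correct, look for an early frameshift or stop from PCR, or a damaged start codon or Kozak sequence, and pick another clone or fix the primer. A frame error at the Myc junction alone should usually leave a band with your N-terminal antibody, but check that frame now, since every colony would share a design mistake.

TRPV1 generally tolerates C-terminal tags, so keep the plan, and sequence the next miniprep before scaling up.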